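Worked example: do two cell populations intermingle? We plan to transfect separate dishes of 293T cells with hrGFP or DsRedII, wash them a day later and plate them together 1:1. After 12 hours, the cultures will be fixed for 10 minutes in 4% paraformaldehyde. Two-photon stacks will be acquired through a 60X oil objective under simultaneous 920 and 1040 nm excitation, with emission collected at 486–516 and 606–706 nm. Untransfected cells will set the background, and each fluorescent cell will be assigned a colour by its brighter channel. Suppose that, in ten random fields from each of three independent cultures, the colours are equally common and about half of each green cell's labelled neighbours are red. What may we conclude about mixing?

Separate transfection gives each labelled cell one protein, whose emission spectrum is essentially the same whichever laser excites it. Some cross-excitation is likely, but it changes brightness without changing colour. hrGFP dominates the 486–516 nm channel and DsRedII the widely separated 606–706 nm channel, so choosing the brighter channel identifies each cell reliably. Independent control of the two signals is unnecessary.

With equally common colours, random mixing predicts that half of a green cell's labelled neighbours will be red, whereas segregation predicts substantially fewer. All three cultures match the random expectation. We may conclude that the populations are intermingled, with no evident sorting by colour 12 hours after plating.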